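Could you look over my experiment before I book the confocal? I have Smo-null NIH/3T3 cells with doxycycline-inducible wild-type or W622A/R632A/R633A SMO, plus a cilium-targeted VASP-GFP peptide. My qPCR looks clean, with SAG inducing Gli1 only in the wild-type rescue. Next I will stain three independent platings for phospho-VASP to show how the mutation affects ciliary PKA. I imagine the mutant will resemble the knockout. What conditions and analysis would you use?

Expect your mutant to give a low signal, closer to wild type. It can suppress this reporter while failing to induce Gli1, so your qPCR cannot predict the images. Add A635S as your control for defective suppression. That change is meant to turn the pseudosubstrate into a substrate, although its signal may stay below the knockout's.

Adjust doxycycline until ciliary SMO matches across the rescues, and collect RNA from each plating. Treat all four lines with 100 nM SAG for 24 hours and then 100 nM forskolin for 15 minutes. Tune forskolin to a midrange, H89-sensitive response.

Mask cilia on summed GFP stacks and expand the masks by about ten pixels. Subtract each channel's ring mean from its ciliary mean, divide phospho-VASP by GFP, and compare plating averages.

If suppression remains, try pertussis toxin at 100 ng/mL for 16 hours, verifying that it blocks SSTR3-mediated suppression. I would expect your mutant to keep suppressing. Present both readouts without claiming intact PKA binding. Experience elsewhere is mixed, so test my expectations against your controls.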